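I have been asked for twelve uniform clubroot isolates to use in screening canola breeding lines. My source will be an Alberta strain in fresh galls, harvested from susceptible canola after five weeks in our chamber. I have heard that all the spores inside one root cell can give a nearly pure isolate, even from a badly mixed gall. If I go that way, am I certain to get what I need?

For the batch, yes, I can expect it to work, though any one pot may disappoint. In material like mine, roughly nine in ten washed cells establish, and the isolates usually have about 1% mixed SNP calls or less, even from a parent above 90%. Single spores, by contrast, can mostly fail. I will rinse intact cells clear of loose spores, break each open, and give each its own pot of seedlings. An occasional isolate stays mixed, so I will start sixteen and keep those that pass at markers mixed in the parent.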